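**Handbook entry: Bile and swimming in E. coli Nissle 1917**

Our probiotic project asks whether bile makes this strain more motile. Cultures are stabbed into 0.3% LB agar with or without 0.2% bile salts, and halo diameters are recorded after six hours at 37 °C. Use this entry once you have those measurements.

1. Report differences as spreading only. Even 0.1% bile salts can soften this agar, widening halos without improving motility.
2. Compare bead sinking in uninoculated plates, because evidence for softening is limited to one bile preparation.
3. Grow cells with and without bile, wash gently, and immediately inoculate identical bile-free plates, so both groups meet the same gel. Read early. A negative result is inconclusive because responses may fade.
4. Give most weight to speed and motile fraction filmed in broth with and without bile, which maintains exposure without any gel.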